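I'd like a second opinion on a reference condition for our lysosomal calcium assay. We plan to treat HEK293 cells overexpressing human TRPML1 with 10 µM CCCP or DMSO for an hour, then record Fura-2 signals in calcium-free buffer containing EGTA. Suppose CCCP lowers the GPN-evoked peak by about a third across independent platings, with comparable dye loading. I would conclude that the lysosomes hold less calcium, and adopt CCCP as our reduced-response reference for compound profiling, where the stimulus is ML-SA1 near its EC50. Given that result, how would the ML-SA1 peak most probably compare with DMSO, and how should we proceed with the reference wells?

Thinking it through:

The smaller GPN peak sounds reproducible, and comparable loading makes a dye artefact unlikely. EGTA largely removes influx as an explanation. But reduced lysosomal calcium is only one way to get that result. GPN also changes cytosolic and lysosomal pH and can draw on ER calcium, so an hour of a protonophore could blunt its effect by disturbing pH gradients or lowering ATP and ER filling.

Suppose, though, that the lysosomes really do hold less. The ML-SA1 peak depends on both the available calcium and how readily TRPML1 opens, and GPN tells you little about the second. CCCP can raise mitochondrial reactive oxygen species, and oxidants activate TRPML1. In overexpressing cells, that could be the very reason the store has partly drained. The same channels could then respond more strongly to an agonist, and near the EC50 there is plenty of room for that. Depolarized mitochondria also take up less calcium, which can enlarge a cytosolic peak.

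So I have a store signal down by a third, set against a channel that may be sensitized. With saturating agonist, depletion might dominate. Which should win at your dose? Release scales roughly with open probability times driving force, so with two thirds of the store left, opening must rise about one and a half fold to break even. Oxidant activation strong enough to drain lysosomes could well exceed that. Overexpression need not make the peak store-limited, because its height reflects how fast release outruns clearance.

I therefore expect a larger ML-SA1 peak after CCCP, despite the smaller GPN response, though the size needs measuring. Adopting CCCP on the GPN result could give you a "reduced" reference that sits above DMSO, inverting the scale for every compound. More GPN replicates would not warn you, since GPN bypasses the channel.

Use a TRPML1 antagonist such as ML-SI3 for the reference wells. Before profiling, compare DMSO, CCCP and antagonist directly at your ML-SA1 dose in the same calcium-free buffer, leaving room to detect an increase. A higher CCCP peak alongside the lower GPN peak would suggest sensitized channels with an ongoing leak.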